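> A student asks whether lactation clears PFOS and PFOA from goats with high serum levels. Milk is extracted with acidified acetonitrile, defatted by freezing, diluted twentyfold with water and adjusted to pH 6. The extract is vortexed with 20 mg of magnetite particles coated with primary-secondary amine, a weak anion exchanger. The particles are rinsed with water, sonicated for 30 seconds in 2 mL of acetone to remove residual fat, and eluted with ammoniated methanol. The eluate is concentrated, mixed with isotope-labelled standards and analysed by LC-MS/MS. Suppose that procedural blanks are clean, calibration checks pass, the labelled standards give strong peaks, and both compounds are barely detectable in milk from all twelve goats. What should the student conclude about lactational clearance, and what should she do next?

The result depends on whether PFOS and PFOA in the milk would have reached the instrument. Both travel largely on milk proteins, and acidified acetonitrile should release them. Freezing removes fat, but these compounds have little affinity for neutral lipid, so a large loss there is unlikely. After dilution and adjustment to pH 6, they are anions and the amines are substantially protonated. Capture is therefore plausible, although milk salts and the extraction acid compete for sites. A water rinse should remove little.

The particles then enter acetone, which is thrown away. Retention requires the amines to remain charged, and acetone is a poor solvent for stabilising that charge. It can also condense with primary amines, and it dissolves both analytes well while cancelling any hydrophobic retention. Weak anion exchangers often tolerate a methanol wash, but that does not establish that this coating tolerates sonication in acetone. The fat wash could thus be acting as an elution, leaving little for the ammoniated methanol to collect.

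The labelled standards join only after all these steps. Their strong peaks argue against severe ion suppression, and the calibration checks argue against an instrument fault, but neither measures recovery. Clean blanks exclude contamination and say nothing about loss. Twelve similar results are also just what a shared extraction failure would produce.

Low transfer into milk remains possible, since serum protein binding limits it. However, these compounds are known to enter ruminant milk, particularly PFOS, so near absence despite high serum levels is suspicious. Acetone is the leading suspect, though the loss is not yet demonstrated.

The student should conclude nothing about lactational clearance yet. She should add the labelled standards to retained milk before extraction, let them equilibrate, and measure label and native compounds in the binding supernatant, water rinse, acetone wash and final eluate. If they appear in the acetone, that wash should be dropped or replaced. Once recovery is adequate, all twelve milks should be reanalysed, with clearance calculated as milk concentration times daily yield, divided by serum concentration.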